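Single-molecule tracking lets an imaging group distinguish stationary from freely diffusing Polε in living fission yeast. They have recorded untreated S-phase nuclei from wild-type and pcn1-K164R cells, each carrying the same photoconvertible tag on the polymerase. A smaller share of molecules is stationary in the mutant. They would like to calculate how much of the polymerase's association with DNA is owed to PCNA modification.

Image ligase deletions before interpreting that difference: add rad18Δ for ubiquitin, pli1Δ for SUMO, and rad18Δ K164R.

The reason follows from what a track records. A stationary molecule reports binding, whatever controls it. With B as the bound fraction, write approximately:

B(wild type) − B(K164R) = M + A,

where M comes from missing modification and A from the substitution itself. One subtraction cannot determine two unknowns. B(wild type) − B(rad18Δ) estimates ubiquitin's share of M, provided K164R shares the drop and the double mutant falls no further. The pli1Δ strain probes SUMO's share.

Expect neither deletion to lower B detectably, leaving A as the probable explanation, though redundant modifications remain possible. Likewise, K164R's slow bulk replication is largely absent from rad18Δ. The supportable description is therefore a probably hypomorphic PCNA.

To see what ubiquitylation does contribute, track PCNA in rad18Δ, expecting less loaded in late S phase, and assay single-stranded gaps and delayed late regions separately. Other groups' findings are inconsistent, so test these expectations with all five strains under identical imaging conditions.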